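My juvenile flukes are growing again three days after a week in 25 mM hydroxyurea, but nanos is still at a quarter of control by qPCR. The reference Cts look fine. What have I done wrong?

Probably nothing. After a week in 25 mM hydroxyurea, juvenile flukes can resume growing within three days while dividing cells remain scarce, so I would expect nanos to stay low. The stem cells that express it may have died or may still be arrested, and it is uncertain whether they recover later. The growth may come from cell enlargement and differentiation of existing progeny, so judge recovery by EdU rather than size.

The quickest check is to run histone H2B or PCNA on your existing cDNA. If those are also low, the dividing population hasn't recovered. If they are normal, cycling may have resumed with nanos lagging behind. A 24 hour EdU pulse alongside controls will show directly how many cells are replicating.

The comparison could also be exaggerating the gap, because untreated worms of the same age are further along in development, so include a pretreatment or size-matched sample. Drug carryover is less likely, and four or five washes plus a medium change the next day should deal with it. With steady reference Cts, I would only question the qPCR if the nanos melt curves or replicates look poor.

Next time, sample at washout and after three, seven and fourteen days, with three independent pools each. The washout sample matters most, since it shows whether nanos has moved at all. If you need reversible suppression, pilot three or four days of treatment or a lower dose, and confirm that EdU labelling returns before expecting any transcript to rebound.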